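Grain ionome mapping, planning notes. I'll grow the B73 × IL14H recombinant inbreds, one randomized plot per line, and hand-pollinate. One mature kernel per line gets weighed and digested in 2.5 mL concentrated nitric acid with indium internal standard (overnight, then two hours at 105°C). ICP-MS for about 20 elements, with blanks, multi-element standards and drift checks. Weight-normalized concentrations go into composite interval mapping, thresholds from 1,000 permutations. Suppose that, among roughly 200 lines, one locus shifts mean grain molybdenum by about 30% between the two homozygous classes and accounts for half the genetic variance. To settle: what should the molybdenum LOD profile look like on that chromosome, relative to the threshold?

Peak height depends on the locus's share of total variance, so the question is how much noise comes from letting one kernel stand for a plot. Could kernel differences and the odd bad digest bury the signal?

A 30% difference puts the two classes about 15% either side of the mean. With equal class sizes, the locus contributes a variance of 225 in squared percentage units, making the total genetic variance 450. If kernel, plot and analytical noise together have a standard deviation of roughly 20–30%, the locus explains about 17–26% of the total. For 200 lines, LOD is approximately −100 × log10(1 − R²), or roughly 8–13. The permutation threshold should be near 3–3.5.

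To pull the expected peak down to that threshold, noise would need a standard deviation of about 50% of the mean. That is implausible for molybdenum. Kernels on an ear are supplied by the same mother plant, ICP-MS measures the element well, and dust contributes little of it. Each allele class is also represented by about 100 independent kernels, so random scatter largely averages out. One kernel per line is enough for this effect.

The profile should show one clear peak over the locus, roughly LOD 10 and possibly higher once cofactors absorb other loci. It should stand well above the threshold and fall away on both sides.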